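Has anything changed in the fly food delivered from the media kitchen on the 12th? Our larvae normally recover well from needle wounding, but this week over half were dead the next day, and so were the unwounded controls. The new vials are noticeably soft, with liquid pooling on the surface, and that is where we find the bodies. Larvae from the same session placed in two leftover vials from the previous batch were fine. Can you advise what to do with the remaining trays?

The food is the likely cause, and your larvae are probably drowning in the surface liquid. Dead unwounded controls and healthy larvae on the old batch clear your technique. I can't confirm what changed without the batch record, but the usual causes are too little or incompletely dissolved agar, excess water, or condensation from capping vials warm.

Set the trays aside, warn other users, and request replacements and a check of the record for the 12th, including any new agar lot. Keep a few vials for comparison.

Meanwhile, drain several vials and dry them unplugged in a clean hood for an hour or two, or overnight under fly-proof mesh. If they become as firm as the old food, try 20 unwounded larvae in each of three vials overnight. Normal survival means the rest can be dried for stock keeping. If the food stays soft, weeps again or still kills larvae, discard the batch. Flip any valuable stocks already on it, since adults get stuck too.

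For wounding experiments, use older food or cook a small batch of your usual recipe, and blot the larvae before transfer. Apple juice agar with a little stiff yeast paste also works for overnight recovery if every group gets it. I would repeat this week's experiments, because even the survivors were probably stressed.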